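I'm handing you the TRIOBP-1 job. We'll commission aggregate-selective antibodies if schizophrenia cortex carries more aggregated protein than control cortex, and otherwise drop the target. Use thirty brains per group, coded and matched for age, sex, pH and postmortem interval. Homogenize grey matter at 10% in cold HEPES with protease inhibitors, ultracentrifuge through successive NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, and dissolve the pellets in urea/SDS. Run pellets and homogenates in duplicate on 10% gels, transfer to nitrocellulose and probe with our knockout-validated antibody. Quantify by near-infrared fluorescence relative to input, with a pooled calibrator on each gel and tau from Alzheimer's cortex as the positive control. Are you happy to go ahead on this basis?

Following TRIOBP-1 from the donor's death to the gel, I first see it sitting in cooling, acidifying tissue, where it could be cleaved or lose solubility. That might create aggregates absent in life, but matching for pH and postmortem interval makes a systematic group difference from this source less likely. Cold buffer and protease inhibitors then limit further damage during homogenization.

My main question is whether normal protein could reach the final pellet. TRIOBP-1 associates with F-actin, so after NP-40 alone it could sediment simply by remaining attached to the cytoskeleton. It next meets high salt and only 0.2% sarkosyl, and I cannot assume that these clear the filaments. Any normal protein that survives then dissolves in urea/SDS alongside the aggregates and runs in the same band. Would a control alert us? Knockout validation establishes identity, input measures abundance, and tau shows retention of an aggregate. None shows removal of the cytoskeleton.

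That matters because binding actin is this protein's ordinary job, whereas aggregates may be a tiny minority. The pellet could mainly report how much TRIOBP-1 is doing that job. If schizophrenia cortex has less on its cytoskeleton and more in aggregates, the sum could fall, and you would abandon the target precisely when it deserved pursuing. Thirty matched brains per group would only make that misleading answer more convincing.

I am not happy to base the decision on this preparation. I would develop a harsher one on spare tissue, adding dense sucrose washes with Triton, a DNase digestion and repeated 0.5% sarkosyl washes. I would strengthen it if actin persists and ease it if Alzheimer's tau disappears. Once it removes actin while keeping tau, I would use it for the cohort and decide from those pellets.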